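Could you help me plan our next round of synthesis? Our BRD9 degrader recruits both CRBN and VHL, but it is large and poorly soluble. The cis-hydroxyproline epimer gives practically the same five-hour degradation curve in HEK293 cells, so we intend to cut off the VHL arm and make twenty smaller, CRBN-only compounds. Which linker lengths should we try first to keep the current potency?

Hold the synthesis until you have tested your existing parent in wild-type and VHL-knockout HEK293 cells. Your redesign assumes that the VHL arm is dispensable, which those curves cannot establish. An epimer may reach higher levels inside cells and make up through CRBN what it lost through VHL. Your smaller compounds might inherit the loss without the compensation.

Run a dose series over time, preferably in more than one knockout clone, and compare potency and maximal degradation rate with wild type.

Alongside that, measure CRBN engagement by NanoBRET for parent and epimer, with live readings before and after five hours. Divide each live-cell IC50 by its lysed-cell IC50. If lysed values agree and the epimer's ratio is smaller, better availability is probably flattering it. This behavior has little documentation, so your pair could differ.

Then let the knockout guide the chemistry. If rate and potency both hold, VHL adds nothing detectable in this line, and a broad CRBN-only linker scan is reasonable. If either falls substantially, keep the arm while improving solubility, or budget for recovering the activity you remove.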